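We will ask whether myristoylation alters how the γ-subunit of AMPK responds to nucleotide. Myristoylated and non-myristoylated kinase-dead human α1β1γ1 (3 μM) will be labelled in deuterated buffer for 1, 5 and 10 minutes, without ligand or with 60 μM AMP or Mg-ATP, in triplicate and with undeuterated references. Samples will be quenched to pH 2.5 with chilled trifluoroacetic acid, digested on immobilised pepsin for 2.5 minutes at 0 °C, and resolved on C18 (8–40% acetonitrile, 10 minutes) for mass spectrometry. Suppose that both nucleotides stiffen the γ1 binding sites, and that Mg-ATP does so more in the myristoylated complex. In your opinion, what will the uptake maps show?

Let's start with what we measure. Backbone amides take up deuterium when their hydrogen bonds transiently open, so a stiffer binding site gives lighter peptides. We therefore subtract each complex's ligand-free uptake from its uptake with nucleotide, then compare those differences.

Do we have enough nucleotide bound? At 3 μM complex, three sites can take up at most 9 μM, so most of our 60 μM stays free. Mg-ATP binds more weakly than AMP and may only partly fill the weaker sites, while AMP carried through purification may already occupy the tightest one. Both would shrink the differences, but they would erase them only if the exchangeable sites were almost empty with ligand or already full without it, which is unlikely. The inactive kinase also makes substantial ATP turnover within ten minutes unlikely.

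Could we lose the signal after quenching? Digestion and chromatography take about 13 minutes, which under cold, acidic conditions might cost roughly a quarter to a third of the label. However, each γ1 peptide has the same sequence in both complexes, since the myristate sits on β1, so it should lose the same fraction. A one-dalton difference would become roughly 0.7, which is still measurable. The myristoylated β1 peptide itself may elute too late for our gradient, but we don't need it to read γ1.

So we should see reduced uptake with both AMP and Mg-ATP in γ1 peptides lining the nucleotide sites of the CBS repeats, with a larger Mg-ATP reduction in the myristoylated complex. We expect patches of protection, roughly half a dalton to two daltons per peptide, with flexible segments differing most at one minute and slower ones later. That would support myristoylation altering γ1's response to Mg-ATP, although one concentration cannot tell us whether this comes from tighter binding or a more rigid bound state.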